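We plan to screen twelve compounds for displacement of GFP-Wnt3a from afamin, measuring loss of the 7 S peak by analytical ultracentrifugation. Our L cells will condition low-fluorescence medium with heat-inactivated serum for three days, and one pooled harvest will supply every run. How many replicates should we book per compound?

Your replication depends on a baseline supplied by a heated ingredient. Conventional heating or freezing can remove a function from material that looks unchanged. Certain virophages, small viruses that depend on giant ones, reportedly lose infectivity in the freezer, for unknown reasons. Your vulnerable function is carrying Wnt, and with little complex to displace, real hits could vanish into the scatter.

Inactivation at 56 °C weakens the 7 S peak, probably by damaging afamin. Most Wnt3a will be in large assemblies, which appear active and dissociable by Wnt-binding proteins, and which account for about half the signal even with unheated serum. Make your pool with unheated serum, or add purified afamin before culture. Then run several vehicle controls, and set replication from the scatter in their 7 S area fraction.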